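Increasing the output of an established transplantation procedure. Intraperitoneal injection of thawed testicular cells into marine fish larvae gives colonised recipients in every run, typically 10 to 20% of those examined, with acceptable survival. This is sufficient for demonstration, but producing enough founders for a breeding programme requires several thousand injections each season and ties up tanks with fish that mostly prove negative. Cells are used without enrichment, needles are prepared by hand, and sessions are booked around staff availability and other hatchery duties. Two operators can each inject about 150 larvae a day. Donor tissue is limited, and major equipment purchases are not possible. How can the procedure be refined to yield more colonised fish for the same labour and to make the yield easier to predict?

Start by scheduling injections around larval stage. The receptive window can last only days, so sessions booked around staff availability probably miss the peak, lowering yield and making it erratic. Larvae can be too young as well as too old. In Senegalese sole, aim for the onset of metamorphosis (about 10 days after hatching and 5.2 mm at 22°C), as injecting much earlier or later can halve colonisation. Other species may peak elsewhere, so split two or three spawns across three or four stages, from early larvae through metamorphosis, using one cell preparation per comparison, and score about 40 fish per group. Choose the stage giving the most colonised survivors per 100 injected, define it by length and morphology, and reserve both operators for those days. Constant rearing temperature makes the dates predictable, and staggered spawns provide more of them.

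Next, improve the cells. Immature or regressed testes are naturally rich in type A spermatogonia and may need no enrichment. For maturing testes, a simple Percoll gradient or overnight differential plating removes many unwanted cells, but both lose spermatogonia, so check recovery on a small sample before committing scarce tissue. Compare roughly 3,000, 10,000 and 20,000 cells per larva, as size allows, and use the lowest dose near the plateau.

Make delivery consistent by preparing needles in advance to a measured opening, around 30 to 50 micrometres, and calibrating volume with a droplet in oil. Filter the suspension, add DNase, keep it cold and remix before each loading. Grooved agar plates and having the next larvae ready keep the operators injecting.

To free tanks, label with PKH26 and, where larvae are transparent enough, discard missed injections within a day or two. Then dissect 30 to 40 per batch at about three weeks and prioritise the best batches. Triploid or germ cell depleted recipients are the best longer-term investment, since any gametes they produce are much more likely to be donor-derived.

Log stage, donor, dose, operator, survival and colonisation for forecasting. At 50% survival, 300 injections give about 22 positives at 15% colonisation and 45 at 30%. Allow a further margin, because only some colonised fish will become fertile founders.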